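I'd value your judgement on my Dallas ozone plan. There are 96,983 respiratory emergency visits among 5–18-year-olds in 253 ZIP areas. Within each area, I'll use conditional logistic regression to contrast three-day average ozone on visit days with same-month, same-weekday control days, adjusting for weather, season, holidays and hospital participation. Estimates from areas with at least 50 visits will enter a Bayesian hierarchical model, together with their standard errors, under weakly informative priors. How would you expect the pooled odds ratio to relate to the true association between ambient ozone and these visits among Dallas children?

The case-crossover design was built for abrupt events following transient exposures, and respiratory visits after ozone peaks fit that well. Your children's visits don't alter ambient ozone, and fixed month-and-weekday strata avoid the bias that other ways of choosing control days can introduce.

The pooling step comes from meta-analysis and assumes roughly normal, unbiased area estimates. An area with 50 visits and many covariates could strain that, but yours average about 380, and the sparsest carry little weight.

I also considered whether the cutoff leaves unrepresentative cases. Even if 100 areas fell just short, you would lose only 4,900 visits, about 5%, and the real loss is probably smaller. Those children would need a drastically different ozone response to move the result, and you are selecting on total counts, which say little about that response.

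I would expect your pooled odds ratio to land close to the true short-term association between ambient ozone and these visits among Dallas children, within its uncertainty and with no material bias from the cutoff or pooling. Go ahead as planned, and report the share of visits excluded.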